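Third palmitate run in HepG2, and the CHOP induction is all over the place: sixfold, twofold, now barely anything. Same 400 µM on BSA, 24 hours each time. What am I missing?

My best bet is that the cells are seeing less palmitate each time. A steady decline suggests a stock that is precipitating with storage or reheating, and the unbound fraction that drives CHOP is very sensitive to how well it is complexed.

Make it fresh. Dissolve sodium palmitate at 100 mM in 50% ethanol at 65 to 70°C, then add it dropwise with stirring to 10% fatty acid-free BSA at 37°C, to give 8 mM. Mix for an hour, keeping the BSA below about 50°C, and dilute 1:20 into warm medium. That gives 400 µM in 0.5% BSA, roughly 5:1. Remake cloudy preparations, since filtering them removes part of the dose. Freeze single-use aliquots alongside matched BSA and ethanol vehicle.

Next, check whether the albumin or serum changed. Extra albumin binds more palmitate, and oleate from serum or ordinary BSA protects against it. Stick to one lot of each and a fixed serum level, such as 1%.

The cells are the third suspect, because dense, clumpy HepG2 cultures can respond less. Seed a well-dispersed suspension by count, feed the day before, and treat at 60 to 70% confluence. Look at your existing vehicle Ct values or bands too, since rising baseline CHOP shrinks the fold change even when treated levels hold.

One plate should separate these. Compare old and fresh complex, each with its vehicle, and include 300 nM thapsigargin as a positive control. Harvest at 8 and 24 hours, in case you are missing an earlier peak. If only fresh complex works, it was the stock. If only thapsigargin works, look at the albumin and serum. If that fails too, check the assay, test for mycoplasma and thaw an early vial.

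Should it stay erratic, buy ready-made palmitate-BSA and titrate from 200 to 750 µM with a viability readout. Spliced XBP1 is a useful second marker to confirm ER stress.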